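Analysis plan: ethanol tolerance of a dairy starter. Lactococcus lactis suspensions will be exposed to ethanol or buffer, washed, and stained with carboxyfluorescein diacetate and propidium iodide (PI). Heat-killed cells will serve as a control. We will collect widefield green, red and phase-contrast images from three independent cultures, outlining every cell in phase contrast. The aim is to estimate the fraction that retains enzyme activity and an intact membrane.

We considered whether green cells would need inspection at higher resolution. That need arises when the green dye is SYTO 9, which binds the cell perimeter as well as nucleic acids. PI does not displace it there, so damaged cells that have apparently lost their nucleic acids remain as green rings and look live in widefield images. Barring substantial extracellular PI staining, green then gives only a ceiling on survival and red a floor on damage. Reports of this are mixed, and anyone using SYTO 9 should check their own samples for rings.

Our green signal is carboxyfluorescein, which esterases release inside the cell and an intact membrane retains. With no SYTO 9 present, that source of false green cells is absent. We will therefore count in the usual way.

1. Set channel thresholds from the buffer and heat-killed controls.
2. Divide the number of green, PI-negative cells by all cells outlined in phase contrast.
3. Report the mean and spread across cultures as the enzyme-active, membrane-intact fraction.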